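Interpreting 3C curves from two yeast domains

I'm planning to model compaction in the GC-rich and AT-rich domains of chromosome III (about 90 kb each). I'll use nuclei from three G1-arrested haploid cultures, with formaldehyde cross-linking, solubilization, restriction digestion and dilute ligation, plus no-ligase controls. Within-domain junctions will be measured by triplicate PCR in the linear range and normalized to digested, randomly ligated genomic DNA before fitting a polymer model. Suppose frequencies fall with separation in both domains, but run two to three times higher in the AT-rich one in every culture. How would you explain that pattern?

Let's follow a contact through to its PCR product. First it must be cross-linked, and formaldehyde might capture GC-rich chromatin less well. But capture runs largely through histones and other proteins, both domains are nucleosomal, and their GC contents differ by only several percentage points. Even if efficiency counts at both ends, we would need roughly a 1.4- to 1.7-fold difference per fragment, which is unlikely from so modest a change in composition.

Next the complex must be solubilised, cut and ligated. Our random-ligation template corrects for primer efficiency, but not for recovery or cutting in chromatin. Again we would need a large bias across a whole domain, whereas accessibility mostly varies from site to site. Comparing similarly sized fragments and measuring cutting and recovery in each domain would check this cheaply.

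The likeliest explanation is therefore real: both domains behave as flexible polymers, so contacts fall with separation, and the AT-rich one is more compact in G1. In an ideal chain of fixed stiffness, contact frequency scales as DNA per unit length to the power 1.5, giving roughly 1.6- to 2.1-fold greater compaction. Greater flexibility could also contribute, so we should report that figure as model-dependent.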